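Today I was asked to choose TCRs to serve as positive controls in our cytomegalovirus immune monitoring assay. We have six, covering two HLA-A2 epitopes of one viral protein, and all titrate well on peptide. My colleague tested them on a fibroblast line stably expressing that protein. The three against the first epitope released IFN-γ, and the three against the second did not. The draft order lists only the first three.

I am holding the order, because the failures divide exactly by epitope. The working receptors cannot tell me whether these fibroblasts display enough of the second peptide, even though both come from one protein.

What I need most is a wider panel. I will add fibroblasts expressing much more of the full-length, epitope-matched protein, plus HLA-A2-expressing HeLa transfected with it. Each background gets an antigen-negative partner. I will measure IFN-γ and target survival from one TCR-positive cell per target down to one per fifty.

If any second-epitope receptor responds specifically, that target becomes a fair test of its two companions. If none does anywhere, I will mark all three unresolved. Reactivity without antigen disqualifies a receptor.

I am borrowing from thin evidence on hepatitis B envelope, where scarce antigen and modest avidity may explain such misses, with cell type possibly contributing. An expression series in fibroblasts, followed by a comparison with HeLa at matched antigen and HLA, would help separate those explanations here.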